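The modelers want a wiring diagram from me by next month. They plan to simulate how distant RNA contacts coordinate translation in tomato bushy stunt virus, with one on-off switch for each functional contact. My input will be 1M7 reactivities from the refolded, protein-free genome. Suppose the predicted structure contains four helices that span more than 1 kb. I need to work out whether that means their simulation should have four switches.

I can't get the switch count from that structure. For this RNA, the SHAPE-directed fold captures some functional distant pairings and drops others, and every dropped contact would be a missing variable in the simulation. Sampling suboptimals or nudging parameters won't retrieve them. Part of the trouble is that some pairings are scarcely formed in the refolded population, so the data count against them.

I need two matched folds with no distance cap, one unrestrained and one restrained at slope 2.6 and intercept −0.8 kcal/mol. My candidates are all the long-range helices in either optimum. Reactive strands and conflicting partners stay, since functional contacts can have both.

The extra fold buys only partial recovery, with one known pairing behind it and an unknown rate of false leads. Each switch therefore needs disruption and compensatory rescue, with competition assays for faint effects.

I'll send the pooled helices as provisional switches, ask the modelers to leave room for more, and mark each as established when its compensatory mutant restores function.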